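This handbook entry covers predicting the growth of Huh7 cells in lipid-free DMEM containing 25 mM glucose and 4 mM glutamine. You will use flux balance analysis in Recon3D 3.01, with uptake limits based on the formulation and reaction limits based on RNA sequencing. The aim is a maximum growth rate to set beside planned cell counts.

1. Close sinks, demands and every uptake except oxygen and the DMEM ingredients. Otherwise a triglyceride sink feeds the model lipid that your medium lacks. Expect zero growth at this stage, because the model cannot turn real acyl-CoAs into the generic Rtotal, Rtotal2 and Rtotal3 groups required for biomass.

2. Add 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA. This supplies the missing route. The equal shares are assumed, so the resulting lipid fluxes are of unknown accuracy.

3. Connect the three Rtotal forms with reversible reactions, because lipid synthesis needs all of them.

4. Verify that each donor can be produced, including the octadecadienoyl isomer you picked. A single blocked donor stops the whole pool.

5. Shut all uptake temporarily and confirm that the model yields no ATP or carbon, to show that your edits create nothing for free.

6. Restore DMEM and confirm growth before using the RNA data, since a zero for SPTLC3 blocks SERPT and stops even the repaired model.

7. Apply the expression limits, and inspect SPTLC3 first if growth disappears.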